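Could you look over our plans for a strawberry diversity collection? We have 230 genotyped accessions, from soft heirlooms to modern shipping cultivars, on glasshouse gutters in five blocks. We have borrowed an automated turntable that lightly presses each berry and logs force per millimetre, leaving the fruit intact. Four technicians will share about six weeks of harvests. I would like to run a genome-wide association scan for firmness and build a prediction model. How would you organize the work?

Most people would load the turntable and map its averages. That risks an empty scan, because non-destructive compression can miss much of the genetic signal that trained people detect by rating skin and flesh separately. One untested explanation is that the reading combines both tissues with berry size and water status. I would make two hand scores your main phenotypes.

Before harvest, bring all four technicians together to agree on technique. They should rub the skin with a thumb and rate it from 1, very fragile, to 9, very strong. They should then squeeze gently and rate the flesh from 1, very soft, to 9, very firm. Never average the two, since some loci may push them in opposite directions.

Pick three ripe primary or secondary berries per plot in each block and assess them that day. Run the turntable first, while the fruit is unhandled. Write down both ratings, the technician and the date for every berry.

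For each trait, fit score = accession + picking date + technician + error, treating accession as fixed and date and technician as random. Use likelihood ratio tests on those random terms and on block, which date may absorb. Take the adjusted accession means into your scan, weighted by replication.

Next comes the comparison that decides future seasons. Estimate variances with accession random and compute H² = Vg/(Vg + Ve/r), where Vg is genotypic variance, Ve is residual variance and r is the replicate count. Then train on a random 80% of accessions, correlate predictions with the remaining means, and repeat about 100 times. Retire the ratings only if the turntable equals or beats them in heritability and prediction. Merely tracking them is insufficient. If many loci emerge, favor genomic prediction over selection on individual markers.

Support for this advice is narrow, and your machine may do better, especially with more fruit or steadier temperatures. Hand ratings may also separate your firmest cultivars poorly.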